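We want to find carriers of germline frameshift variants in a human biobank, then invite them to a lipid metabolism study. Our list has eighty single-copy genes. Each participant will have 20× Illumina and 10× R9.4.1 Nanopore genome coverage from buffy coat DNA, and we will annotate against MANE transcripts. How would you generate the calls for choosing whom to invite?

Your selection rests on exactly the kind of event that one of your instruments measures badly. If a few unreliable observations are blended with enough reliable ones, their disagreements can obscure an answer that was already clear.

Frameshifts are indels, and R9.4.1 reads often misjudge the length of homopolymers and short repeats. A caller given both datasets has to weigh those conflicting alleles against good Illumina evidence. You might invite people who carry nothing, and overlook true carriers. Long reads help most where mapping is ambiguous, which offers little for single-copy genes.

Adding 10× Nanopore to 20× Illumina can nearly double overall error, with indels suffering most, and training on that mixture doesn't prevent it. I would select participants from Illumina-only calls. Joint calling is useful below about 15× Illumina, and much deeper Nanopore can improve SNPs and duplications, but don't count on it for your indels.

Experience differs among labs, so check before sending invitations. Reduce a truth sample that the model has never seen to your depths, and call it with and without Nanopore. Compare indel F1 overall and within repeats, and keep the Illumina-only list unless the joint calls score higher.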